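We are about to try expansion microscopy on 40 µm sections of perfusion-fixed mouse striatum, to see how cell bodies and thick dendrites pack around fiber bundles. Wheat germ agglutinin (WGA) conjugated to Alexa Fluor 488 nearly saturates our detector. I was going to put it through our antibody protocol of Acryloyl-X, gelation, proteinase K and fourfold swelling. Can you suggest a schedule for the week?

Order biotinylated WGA, acrylamide-modified streptavidin and a biotin-coupled fluorophore before starting. Your antibody protocol attaches proteins through amines, which are scarce on WGA. Even a saturating stain can therefore mostly escape, on top of the 64-fold dilution. Streptavidin bearing acrylamide groups becomes part of the gel and records where the lectin was.

Treat these amounts and times as first guesses.

- On Monday, permeabilize gently and leave sections overnight in 10 µg/mL biotinylated WGA.
- On Tuesday, wash well and incubate overnight in 15 µg/mL modified streptavidin. Exclude free biotin, which would occupy the readout sites.
- On Wednesday, wash and anchor with Acryloyl-X.
- On Thursday, gel and digest.
- On Friday, remove the protease and add 1 µM biotin-coupled dye overnight. Wash and expand the next day.

Success elsewhere has been uneven, so carry along your existing conjugate and a section lacking WGA, and judge them all after expansion. If the new stain is dim throughout, try shorter digestion. Thick dendrites are a realistic target, but the finest axons are not.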